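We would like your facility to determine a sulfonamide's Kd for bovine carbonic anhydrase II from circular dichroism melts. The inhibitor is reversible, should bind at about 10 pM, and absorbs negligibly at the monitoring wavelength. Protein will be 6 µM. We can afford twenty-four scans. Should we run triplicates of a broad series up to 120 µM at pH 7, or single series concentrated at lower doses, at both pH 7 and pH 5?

Ligand absorbance is normally our first concern, but yours is too small to matter. Our choice turns on the strength of binding. An exceptionally stable complex may exchange more slowly than a scan proceeds, and then an equilibrium analysis can be precise yet wrong.

With human carbonic anhydrase IX, comparable inhibitors can stop increasing Tm at 1:1, where theory says it should continue upward. Slow release is a possible cause. We don't know that the bovine enzyme does this, but if so, your broad series would mostly sample the plateau, and its fit would make the inhibitor look too weak.

We recommend the second design. At each pH, allow one ligand-free scan, eight doses from 3 to 12 µM, and three higher ones to reveal whether the curve flattens. Please supply an accurate active protein concentration, since the result depends on it. We will fit a rising curve whole. For a plateau starting at one equivalent, we will constrain the ligand-depletion model to the ligand-free Tm and the first saturated point.

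The acidic series tests that estimate by weakening binding. Provided that the enzyme starts out folded there, we will analyse it with its own unfolding parameters. Send us the pKa values of the sulfonamide and zinc-bound water so that we can compare intrinsic Kd values. We will report the estimate as supported if they fall within about twofold, and otherwise as unconfirmed.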